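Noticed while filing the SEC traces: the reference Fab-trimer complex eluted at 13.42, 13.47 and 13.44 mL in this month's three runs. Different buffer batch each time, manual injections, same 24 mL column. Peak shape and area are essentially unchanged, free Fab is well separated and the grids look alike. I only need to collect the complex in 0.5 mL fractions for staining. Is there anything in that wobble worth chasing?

No, there's nothing worth chasing. The whole spread is 0.05 mL, which is a tenth of one fraction and less than 0.4% of the elution volume. Manual injections and different buffer batches easily account for that on a 24 mL column, and the unchanged peak shape, area and grids all say the complex is behaving consistently.

Keep collecting as you have been. Take the fraction containing the apex, at about 13.45 mL, for staining. If a fraction boundary falls right on the peak, either neighbor will do, or you can pool the two.

As you file the traces, note 13.4 to 13.5 mL as the usual position for this reference on this column. I'd only look again if it moved by a few tenths of a milliliter, drifted steadily in one direction or developed a shoulder.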